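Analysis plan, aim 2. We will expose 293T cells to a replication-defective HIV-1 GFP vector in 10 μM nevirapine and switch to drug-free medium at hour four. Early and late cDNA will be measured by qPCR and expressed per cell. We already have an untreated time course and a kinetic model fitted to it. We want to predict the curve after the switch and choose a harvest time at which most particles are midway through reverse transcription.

We will measure recovery before fixing any harvest time. Synthesis can stay suppressed for hours after this treatment, so we predict a flat or slowly rising curve, with late products hit hardest. A harvest timed for a catch-up burst could sample particles that are still stalled. The evidence is narrow and the cause unresolved, so the size of the shortfall must come from our own cultures.

Untreated, pulsed and continuously treated wells will receive matched medium changes. The continuous arm will reveal leakage through the block. We will sample at the switch, hourly for six hours and the next day, to separate delay from permanent loss. Untreated wells will also be sampled from vector addition.

All values will be divided by one untreated reference, because scaling curves individually conceals incomplete recovery. The primary outcome is the post-switch slope divided by the initial untreated slope.

Post-switch residuals will be inspected separately. If the model overshoots, we will try a lag or a fraction that never restarts and test it on a pulse schedule withheld from fitting. The switch will count as a synchronized start only if recovery proves prompt.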